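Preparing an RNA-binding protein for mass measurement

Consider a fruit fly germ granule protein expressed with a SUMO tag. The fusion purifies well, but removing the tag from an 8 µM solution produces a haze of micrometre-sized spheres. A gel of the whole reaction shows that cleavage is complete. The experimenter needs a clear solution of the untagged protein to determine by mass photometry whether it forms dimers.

The spheres are probably condensates, and centrifugation will remove whatever protein remains in them. Extra salt and modest dilution are unreliable remedies. Some condensates, such as those of yeast Edc3 and Pat1, form at submicromolar concentrations and withstand salt and glycerol, yet yield to arginine, perhaps because it competes for contacts that ionic screening leaves intact.

Timing matters greatly, since day-old condensates require more arginine and fibrillar ones may never redissolve. Cleave a small portion and, within an hour of condensation, adjust aliquots to 0, 50, 100, 250, 500 and 750 mM arginine at pH 7.5. Hold protein concentration constant, and include salt and glycerol for comparison. Examine each aliquot microscopically, centrifuge it, and divide the supernatant's cleaved-protein band intensity by that of an equal uncentrifuged volume.

Adopt the lowest additive concentration that brings this ratio close to one, maintain it throughout purification, and measure the same day. The evidence covers few proteins, so each new one needs this screen. Clarity does not prove native folding, which is best checked against protein that never condensed.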